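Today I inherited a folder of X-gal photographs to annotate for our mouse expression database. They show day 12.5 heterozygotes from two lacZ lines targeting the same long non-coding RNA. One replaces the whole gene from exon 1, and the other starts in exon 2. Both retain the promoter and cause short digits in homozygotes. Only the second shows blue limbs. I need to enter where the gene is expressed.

Blue color arises when the engineered allele makes enzyme, which need not track the normal RNA. A replacement from exon 1 can disable a gene yet fail to report it, as happens at Hotair, although direct evidence stops at that locus. Short digits therefore validate neither reporter. I will annotate each allele separately, check the staining controls, and request in situ hybridization on stage-matched wild types. If the RNA matches the blue limbs, I will enter that pattern and mark the full deletion as suitable for phenotyping only.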